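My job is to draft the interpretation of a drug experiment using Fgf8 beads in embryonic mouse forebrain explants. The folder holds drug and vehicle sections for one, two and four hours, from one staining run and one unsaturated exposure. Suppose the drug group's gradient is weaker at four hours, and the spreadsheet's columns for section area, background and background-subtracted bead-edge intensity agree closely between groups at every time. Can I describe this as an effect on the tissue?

I look first at the bead-edge column, because it tells me whether both groups still have the same source. Identical soaking would not settle that. In forebrain pretreated with heparanase, Fgf8 beads are down to around half their signal at four hours while control beads keep theirs, and the feeble late gradient cannot be pinned on tissue alone. A gap between my groups larger than the variation among explants would put me in the same position.

Here the values agree at every sampled time, including the endpoint I want to interpret. The exposure is unsaturated, so clipping cannot be making different beads look alike, and the shared staining run makes the intensities comparable. The measured sources are equal, and I have no reason to set aside the four-hour images or request more cultures.

I'll mask the beads, compare intensity against distance at matched times with explants as replicates, and show the bead values alongside. Then I'll write up the weaker gradient as an effect of the drug on the tissue.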